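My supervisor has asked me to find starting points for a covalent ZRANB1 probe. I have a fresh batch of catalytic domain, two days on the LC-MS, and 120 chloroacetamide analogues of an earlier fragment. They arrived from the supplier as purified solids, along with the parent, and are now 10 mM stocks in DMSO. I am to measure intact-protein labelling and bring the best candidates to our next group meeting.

What will the enzyme encounter besides fragment? With ZRANB1 that is worth asking, because hydroxylamine used to quench leftover ester in crude libraries can make its intact-mass signal disappear. If these were reaction mixtures, I would test its tolerance before spending the batch. But my stocks were made from purified solids. They hold no activated ester and no quencher, so the ordinary assay is appropriate.

I'll put each compound at 50 µM with 1 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl. That gives 0.5% DMSO, which I'll match in the vehicle wells. The parent goes alongside at the same concentration. The plate needs 24 hours at 4 °C, so I'll set it up the day before my slot.

For the meeting, I want compounds showing the expected mass shift, just one addition, and more labelling than the parent. I'll point out that a strong labeller might simply be more reactive or greasier, and propose competitive lysate profiling as the next job.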